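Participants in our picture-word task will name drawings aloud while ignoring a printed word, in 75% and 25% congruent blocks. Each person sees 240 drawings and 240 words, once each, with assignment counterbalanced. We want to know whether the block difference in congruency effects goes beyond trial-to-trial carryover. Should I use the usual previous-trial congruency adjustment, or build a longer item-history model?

It's sensible to ask whether something incidental differs between blocks, since it would be counted as part of your effect. Microscopists using a hovering pipette can mistake a difference in surface charge for height, because charge changes the hovering distance.

With a small word set, each word can retrieve its last response from several trials back. Matches favour congruent trials in mostly congruent blocks, so an interaction can survive previous-trial adjustment without reflecting control. The literature is mixed on this, so check for it whenever words recur.

That route needs an earlier encounter with the same word, and your participants never have one. There is no last response to code. Use the usual model, with congruency by block and congruency by previous congruency, and report the adjusted block interaction with its confidence interval.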